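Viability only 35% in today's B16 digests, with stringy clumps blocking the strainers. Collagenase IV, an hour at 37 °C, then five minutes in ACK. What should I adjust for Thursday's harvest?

Add DNase I and shorten the digest. Stringy clumps are almost certainly DNA from dead cells, and B16 is soft enough that an hour is usually excessive.

On Thursday, collect into cold medium, trim away necrotic tissue and mince promptly to 1 to 2 mm. Digest in about 5 mL RPMI per tumor with 1 mg/mL collagenase IV and 100 µg/mL DNase I for 20 to 30 minutes at 37 °C, shaking gently. Keep EDTA out until afterwards, since both enzymes need divalent cations. Quench with cold buffer containing 2% serum and 2 mM EDTA, pass through a prewetted 70 µm strainer and spin at 300 to 400 g for five minutes.

Skip ACK unless the sample is bloody, and then use just one minute before diluting tenfold. Also choose tumors below about 500 mm³ if the study allows, because large B16 tumors are often necrotic before you touch them.

To locate any remaining loss, check viability on a gently mashed, undigested piece, then after digestion and after ACK. If you want immune cells, judge viability within the CD45 gate, as melanin and dying tumor cells can make trypan counts look dreadful despite healthy lymphocytes. Should it stay poor, mechanical dissociation followed by a 40/80% Percoll gradient works well for T cells, though you will recover fewer myeloid cells.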